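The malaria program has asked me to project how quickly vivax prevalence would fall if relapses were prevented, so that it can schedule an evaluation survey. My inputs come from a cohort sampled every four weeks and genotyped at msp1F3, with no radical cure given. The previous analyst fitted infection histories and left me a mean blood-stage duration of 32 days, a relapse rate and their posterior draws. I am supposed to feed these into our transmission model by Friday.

My projection depends on how much prevalence comes from persistence and how much from repeated relapse. One marker separates these poorly. The fit probably chopped long infections into short ones connected by relapses, so 32 days is likely a floor and the relapse rate too high. Passing along the posterior draws would carry that error forward. Untreated blood infections would vanish too quickly in my projection, and I could schedule the survey too early.

I will first simulate the cohort with means of 32, 64, 96 and 160 days, crossed with several shapes, detection probabilities and relapse rates. I will refit using the analyst's exact priors and keep each combination that gives estimates like those I inherited.

Those true combinations, with duration and relapse rate kept paired, go into the transmission model. I cannot just triple the duration, because there is no established correction and the evidence covers one model family.

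Unless the refits recover long durations, I will label the 32-day projection as probably optimistic and recommend a survey date that also suits the slower scenarios.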